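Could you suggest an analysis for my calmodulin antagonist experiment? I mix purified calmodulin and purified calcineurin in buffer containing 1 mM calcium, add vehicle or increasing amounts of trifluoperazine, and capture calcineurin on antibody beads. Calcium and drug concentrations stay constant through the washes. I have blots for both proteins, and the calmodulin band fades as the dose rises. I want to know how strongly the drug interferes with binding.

Fit a standard inhibition curve. An antagonist can leave extra complex in cells when it stops a stimulus from releasing a partner, but your tubes hold two purified proteins with no stimulus acting on them. The fading band means less binding.

Subtract the background from beads lacking calcineurin, divide calmodulin by captured calcineurin, and set vehicle to 1. Plot these values against log drug concentration for at least three independent titrations. Report the midpoint as an apparent IC50, stating the protein and calcium concentrations.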